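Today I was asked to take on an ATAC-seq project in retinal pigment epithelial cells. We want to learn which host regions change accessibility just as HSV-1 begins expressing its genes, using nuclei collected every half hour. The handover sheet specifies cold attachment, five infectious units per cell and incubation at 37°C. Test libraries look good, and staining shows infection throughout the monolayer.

Each library would blend cells before and after onset. Tidier entry won't rescue that, because much of the timing variation apparently comes after nuclear arrival. Above all, I should take the cold-bound cells straight to 39°C and hold them there, which tightens onset. I'll also use about twenty units per cell, since dose affects timing even once everything is infected. Heat affects the host too, so every harvest needs an equally warm mock. The evidence is largely from Vero reporters, so I'll first compare native-gene onset in our individual cells at both temperatures.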